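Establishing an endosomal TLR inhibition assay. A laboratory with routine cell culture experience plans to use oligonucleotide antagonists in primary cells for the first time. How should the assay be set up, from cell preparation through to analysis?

Establish a reliable agonist response first, then find an antagonist concentration that blocks the intended receptor while sparing the others. That window matters because phosphorothioate oligonucleotides have sequence-independent effects at higher doses.

1. Choose cells to suit the receptor. Human PBMCs are convenient, providing pDCs for TLR7 and TLR9 and monocytes for TLR8. For mouse work, splenocytes are quickest, while marrow cultured for eight days in 100 to 200 ng/mL Flt3L gives more pDCs. Purify cells when the cytokine source matters.

2. Plate fresh cells, ideally over 90% viable, in RPMI with 10% FBS from one lot. Use 200,000 to 500,000 per round-bottom well in a final 200 µL, and fill edge wells with PBS.

3. Titrate the agonists. Try 0.1 to 3 µM CpG-A for TLR9 and 0.1 to 3 µg/mL gardiquimod for TLR7, or R848 for combined human TLR7/8 activation. Choose a dose giving 50 to 80% of maximum, since saturation hides inhibition.

4. Add antagonist 30 to 60 minutes before agonist, in threefold steps from about 0.03 to 3 µM. Titrate a control oligonucleotide matched for length and backbone alongside it, preferably a scramble without the inhibitory motif, CpGs or G runs. The conventional 15-mer control for the TLR7 antagonist IRS661 can itself stimulate mouse pDCs, exaggerating apparent inhibition.

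5. Include unstimulated, agonist-only, antagonist-only and control-only wells in triplicate. Test selectivity against another endosomal TLR and LPS. RNA agonists usually need a carrier such as DOTAP, which requires its own control, with and without each oligonucleotide.

6. Collect supernatants at 18 to 24 hours and stain the cells for viability. Measure IFN-α and IL-6 by ELISA, piloting two or three dilutions and freezing a spare aliquot.

7. Check that the control matches vehicle for both cytokines, with and without agonist. Report absolute concentrations and baseline-subtracted percentages of both the agonist-only response and the matched oligonucleotide control. Fit inhibition curves for at least three donors or mice, treating each as one replicate.

If agonists fail, check cell freshness and pDC frequency first. Replace a control oligonucleotide that stimulates. If it inhibits, lower the dose, and if the antagonist does nothing, reduce the agonist and check species suitability. When no selective window emerges, use knockout cells or a selective small-molecule inhibitor to assign the receptor.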